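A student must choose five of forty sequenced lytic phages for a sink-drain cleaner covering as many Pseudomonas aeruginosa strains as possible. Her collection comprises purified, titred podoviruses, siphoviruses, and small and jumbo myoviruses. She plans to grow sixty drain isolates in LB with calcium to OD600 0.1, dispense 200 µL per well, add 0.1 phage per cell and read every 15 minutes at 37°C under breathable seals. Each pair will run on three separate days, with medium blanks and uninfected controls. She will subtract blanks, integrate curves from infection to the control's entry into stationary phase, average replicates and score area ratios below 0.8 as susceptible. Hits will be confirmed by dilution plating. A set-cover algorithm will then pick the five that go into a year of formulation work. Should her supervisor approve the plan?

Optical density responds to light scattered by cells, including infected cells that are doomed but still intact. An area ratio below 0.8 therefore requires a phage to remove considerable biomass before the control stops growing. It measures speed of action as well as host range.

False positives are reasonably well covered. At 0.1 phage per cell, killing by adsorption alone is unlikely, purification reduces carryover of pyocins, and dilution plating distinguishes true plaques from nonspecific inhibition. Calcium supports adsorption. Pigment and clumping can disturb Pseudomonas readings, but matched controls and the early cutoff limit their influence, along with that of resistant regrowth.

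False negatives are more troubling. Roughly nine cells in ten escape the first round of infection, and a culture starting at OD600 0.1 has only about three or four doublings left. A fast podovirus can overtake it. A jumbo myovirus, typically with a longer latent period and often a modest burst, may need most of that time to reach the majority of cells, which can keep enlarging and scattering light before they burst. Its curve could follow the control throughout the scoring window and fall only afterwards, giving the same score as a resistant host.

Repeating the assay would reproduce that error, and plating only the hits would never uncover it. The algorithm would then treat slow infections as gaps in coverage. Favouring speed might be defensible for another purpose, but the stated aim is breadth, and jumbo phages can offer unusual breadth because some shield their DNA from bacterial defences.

Do any cultures actually fall after the cutoff? The smallest check is to leave the same plates reading for 24 hours and score them with both windows. If the calls agree, the cutoff was harmless. If negative pairs collapse late and drop below 0.8, it was hiding coverage. If a hit disappears, its curve should show regrowth, although several hours of strong suppression will generally still score. Plaques are a less direct test, since a phage can kill in broth yet plaque poorly.

The supervisor should approve with one change: integrate every pair from 0 to 24 hours and choose the five from those scores. Otherwise a broad but slow phage risks being discarded as inactive.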